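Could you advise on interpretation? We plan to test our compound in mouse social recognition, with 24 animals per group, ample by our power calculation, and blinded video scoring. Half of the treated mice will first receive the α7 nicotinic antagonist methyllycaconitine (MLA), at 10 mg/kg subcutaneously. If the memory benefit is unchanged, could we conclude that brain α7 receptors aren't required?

Most people would question the power behind a null result, but your group size covers that. I would look at the journey between where the antagonist goes in and where it must act. Whenever a reagent is held up on the way, its target seems absent or unimportant. In tadpole tails, RNA staining of the notochord, an internal supporting rod, fades once healing seals it off, which mimics a gene shutting down.

Your seal is the blood-brain barrier. If it leaves most receptors free, your compound could work entirely through α7 while you concluded the opposite.

Your MLA dose may occupy only about 16% of brain α7 receptors, raising the agonist concentration needed by just 1.2-fold. An unchanged benefit would therefore be inconclusive. MLA does succeed in some labs, so check occupancy by forebrain radioligand binding in about four separate mice, using your route and timing. If it is low, switch to NS-6740 at 10 mg/kg, which can reach about 98%, and verify that blockade before arguing against α7.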